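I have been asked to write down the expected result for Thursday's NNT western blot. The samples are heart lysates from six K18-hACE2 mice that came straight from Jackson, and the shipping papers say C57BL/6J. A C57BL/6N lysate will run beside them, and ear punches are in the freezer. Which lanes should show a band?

A full-length band arises when a mouse inherits at least one intact Nnt allele. C57BL/6J has a deletion there, but this line began on C57BL/6J × SJL/J, and SJL/J's copy works. Even with direct shipment, all six could be carriers, so the papers cannot predict my lanes.

I will type each ear punch by PCR that distinguishes the intact and deleted alleles. Then I will predict full-length NNT for carriers and none for homozygous deletion animals. Until then, I expect a band in the control, and either result is plausible elsewhere.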